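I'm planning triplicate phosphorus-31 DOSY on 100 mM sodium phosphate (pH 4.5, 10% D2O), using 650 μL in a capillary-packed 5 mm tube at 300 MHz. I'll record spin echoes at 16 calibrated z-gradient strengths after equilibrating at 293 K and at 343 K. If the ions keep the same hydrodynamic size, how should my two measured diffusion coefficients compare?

At constant hydrodynamic radius, Stokes–Einstein makes D proportional to temperature divided by viscosity. Water's viscosity falls from about 1.00 mPa·s at 293 K to 0.404 at 343 K, so the expected ratio is (343/293) × (1.00/0.404), or about 2.9. Your phosphate and 10% D2O raise both viscosities slightly, which largely cancels.

If you got a wrong ratio despite calibrated gradients and agreeing triplicates, I would work back first to convection in the hot sample. Steady circulation adds reproducible echo attenuation that can pass for faster diffusion. Over an illustrative 100 ms diffusion delay, phosphate moves roughly 20 μm, so flow of around 0.1 mm/s would begin to matter. That is easily reached in an open-bore 5 mm tube at 343 K. Your capillaries address this, however: the driving force relative to viscous damping falls steeply with channel width, making such flow unlikely. Nor should their walls appreciably restrict the diffusion you measure, since they run parallel to the z gradient. An unchanged D at two diffusion delays would confirm this if the result surprised you.

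The other step those controls cannot see is the true sample temperature, since equilibration ensures stability but not accuracy. Near 343 K, D changes by roughly 1.7% per kelvin, so a 2 K offset would shift your ratio by only about 0.1. It would take an error of around 10 K to move it by 0.5, which is unlikely with a normally calibrated probe.

You should therefore measure a diffusion coefficient about 2.9 times larger at 343 K than at 293 K. For dihydrogen phosphate, the dominant species at pH 4.5, rough values are 7.5 × 10⁻¹⁰ m²/s when cool and 2.2 × 10⁻⁹ m²/s when hot. Your capillary-packed setup is suitable for that comparison.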